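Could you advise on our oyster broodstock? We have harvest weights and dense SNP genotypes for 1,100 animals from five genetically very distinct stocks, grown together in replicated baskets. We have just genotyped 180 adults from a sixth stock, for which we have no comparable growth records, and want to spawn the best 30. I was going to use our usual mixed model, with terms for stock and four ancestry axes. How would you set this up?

I would remove both the stock term and the ancestry axes from the fixed effects. With the sixth stock absent from training, either can harm the order among your 180 animals. A stock term usually costs some accuracy, probably because contrasts among stocks help reveal which alleles increase weight. Principal component (PC) axes often change little but sometimes fail severely, plausibly because their slopes are carried unshrunk into unfamiliar ancestry.

First, correct weights for basket and other design effects, without erasing inherited stock differences.

Second, build one genomic relationship matrix G for all 1,280 oysters. Fit GBLUP as weight = μ + u + e, with Var(u) = Gσ² and only μ fixed. Shortlist the candidates with the highest predicted u.

Third, train on four stocks and predict the fifth, rotating through all five. Do this for the plain model, the stock model and the PC model, correlating predictions with weights inside the omitted stock. Look at the worst drop as well as the average, and restore a term only if it helps consistently. Splitting animals at random can make all three look equally good. Findings vary among labs and may not carry over to oysters, so this check matters.

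Fourth, subtract the top PCs' contribution from G. If the newcomers then have few ties to the weighed animals, place less trust in the shortlist.

Finally, if you suspect that allele effects vary by stock, try multiplying the marker matrix product XX′, entry by entry, by a Matérn correlation of distances in leading PC space. Estimate its scale and shape by REML from several starting values. Keep it only if fit improves strongly, judged by BIC for example, and the stock rotation agrees. That is only a rule of thumb, but with marginally better fit this kernel can predict much worse.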